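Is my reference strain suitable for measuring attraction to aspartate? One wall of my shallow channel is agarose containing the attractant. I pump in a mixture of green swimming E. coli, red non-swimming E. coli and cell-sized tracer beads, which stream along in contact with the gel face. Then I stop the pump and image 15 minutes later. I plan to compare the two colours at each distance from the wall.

Go ahead with the red cells as your reference. Divide each colour's counts by its value far from the wall, then take green over red in each distance band.

Non-swimmers make a poor baseline when loading leaves a stagnant, cell-free layer beside a gel, because they diffuse into it too slowly and the denominator approaches zero. Your beads, however, travel right along the gel face. The flow is therefore delivering suspension to the surface, and cells need not swim to get there. A ratio above one indicates local enrichment of the swimmers.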